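This entry is for testing whether the chaperone Hsc70 represses HSF1, using a heat-shock-element (HSE) firefly luciferase reporter in cells with impaired chaperone import. In unstressed HeLa cells, losing the nuclear import carrier Hikeshi raises reporter activity three- to fourfold. Overexpressing EGFP-fused Hsc70 to compensate pushes the signal higher still, whether the protein is untargeted or carries a nuclear export signal. With a nuclear localization signal (NLS), it instead lowers the signal strongly and dose-dependently.

Hsc70 needs a route into the nucleus to repress the reporter in these cells. That explains the missing suppression, but not the rise. Firefly luciferase is an HSP70 client, so chaperone supply can change its activity independently of transcription. One possibility is that extra cytoplasmic Hsc70 stabilizes the enzyme. Another is that it really increases HSF1-driven transcription, perhaps by holding cochaperones outside the nucleus.

Use NLS-Hsc70 to test repression, titrating untargeted and export-tagged versions alongside as compartment controls. Plate 10,000 cells in 100 μl per well of a 96-well plate. After 24 hours, transfect 110 ng of total DNA per well, including 37 ng of reporter, and read luminescence one day later. Restoring Hikeshi also lowers the signal and is one way to obtain an independent rescue.

Before interpreting a change in light as a change in transcription, measure well-expressed HSF1 targets such as HSPA1A and DNAJB1 by qPCR. One way to examine the enzyme itself is to express it constitutively, with and without added chaperone, and apply 25 μg/ml cycloheximide for two hours at 37°C one day after transfection. Dividing treated by untreated luminescence gives the fraction of activity retained.

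The rise is established for unstressed Hikeshi-knockout HeLa cells with EGFP-fused Hsc70 and the destabilized firefly luciferase luc2P, read at one day. With intact import, other cells, heat shock, other tags or other reporter enzymes, include NLS-Hsc70 anyway if the construct is at hand.

Before rebuilding an assay for those conditions, titrate untargeted Hsc70 and a matched control vector at equal total DNA against HSE-driven and constitutive versions of the same luciferase. If both reporters rise alike, try normalizing to the constitutive one first. If untargeted Hsc70 already lowers the HSE signal relative to the constitutive one, ordinary overexpression is suitable.

By default, when Hikeshi is missing, use NLS-Hsc70 and conclude repression when both luminescence and endogenous target transcripts fall.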